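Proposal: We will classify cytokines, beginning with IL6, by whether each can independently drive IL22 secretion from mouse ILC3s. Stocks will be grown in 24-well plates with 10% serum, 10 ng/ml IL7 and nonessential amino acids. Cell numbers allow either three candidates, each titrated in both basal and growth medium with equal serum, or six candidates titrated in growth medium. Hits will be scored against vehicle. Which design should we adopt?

Review: The wider panel is attractive, but it would judge independence with a biologically active supplement always present. Under those conditions, a candidate that needs a partner can look just like one that doesn't. The vehicle wells give no warning if the partner is silent by itself.

Your growth medium offers IL7 as that partner. At maintenance doses it induces little IL22 in one mouse T cell line, yet synergizes with submaximal IL6. If this extends to ILC3s, which remains to be tested, your very first candidate could be put in the wrong class.

Take the three-candidate design, since scoring against vehicle cannot remove IL7's contribution to a joint response. Make the basal medium identical to the growth medium except for IL7, wash the cells thoroughly, and dilute all stimuli in it. For IL6, use 0, 1, 10 and 50 ng/ml in each medium, retaining the lower doses because a saturated response can conceal cooperation. Compare the increases over each medium's own vehicle across independent preparations.

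You also need to distinguish less secretion from fewer survivors. Harvest at 24 hours, count viable cells in all wells, and include 10 ng/ml IL23 controls in both media. Classify a response as IL7-assisted only if the gap remains per viable cell and the cells in basal medium still respond to IL23.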